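A transcript that reaches full strength two hours after stimulation, despite a drug blocking protein synthesis, seems to need no new protein. Yet it may have been suppressed at one hour and then caught up, probably through stress signaling and lost feedback. Whenever a system can recover, a normal final reading says little about what came before.

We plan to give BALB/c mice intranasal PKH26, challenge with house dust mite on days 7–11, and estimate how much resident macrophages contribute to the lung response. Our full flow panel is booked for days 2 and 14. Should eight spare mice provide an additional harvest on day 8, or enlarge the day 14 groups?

The challenges fall entirely between two readings, so a passing change could vanish unseen. Day 14 corresponds to the two-hour sample, and the hidden event is loss of label specificity. Dendritic cells can turn briefly positive during challenge, possibly by engulfing labeled cells. Any entering a macrophage gate would inflate the resident contribution, although baseline, saline and endpoint checks might all look clean. Choose day 8.

1. Use four labeled allergen-exposed mice, three labeled saline controls and one allergen-exposed mouse without dye.
2. Separate dendritic cells from macrophages with CD64 and MerTK before reading PKH26. Negative monocytes and granulocytes cannot exclude transfer.
3. Measure each macrophage compartment's starting fraction on day 2. Interstitial labeling does not mean failure.
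4. Add day 11 or 12 if possible, since one negative day is inconclusive.
5. If dendritic cells are positive, confirm that the macrophage result survives their stricter exclusion.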